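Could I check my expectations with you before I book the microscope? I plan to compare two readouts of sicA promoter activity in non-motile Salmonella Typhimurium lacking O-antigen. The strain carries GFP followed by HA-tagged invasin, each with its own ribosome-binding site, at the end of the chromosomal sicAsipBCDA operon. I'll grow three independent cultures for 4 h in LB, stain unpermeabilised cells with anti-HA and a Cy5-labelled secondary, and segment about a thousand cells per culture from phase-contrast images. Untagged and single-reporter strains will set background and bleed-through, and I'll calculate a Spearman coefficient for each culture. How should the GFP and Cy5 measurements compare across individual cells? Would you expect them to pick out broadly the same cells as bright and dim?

Surface immunostaining is most straightforward on cells with exposed antigens, such as mammalian cells or rough laboratory E. coli. Smooth Salmonella can hide short epitopes beneath its O-antigen, so Cy5 could report accessibility as much as expression. Your strain lacks that barrier, and invasin reaches the outer membrane through the general Sec and Bam machinery. Provided HA is on the extracellular portion, masking should be minor.

The other concern is timing, since GFP must mature while invasin must be exported. Both come from one transcript, however, and both should be stable enough to be lost mainly through growth. Different delays will scatter recently switched cells, but would have to rival the duration of the ON state to erase the relationship. SPI-1 states typically last for generations, so that is unlikely.

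I would expect a clear positive correlation, with broadly the same cells bright and dim in both channels. Because sicA expression is bimodal in late-exponential LB cultures, you should see a double-negative population and a double-positive one, probably the minority, with looser agreement within each. Ranks among OFF cells are mostly noise, so Spearman's coefficient may be modest despite good agreement. Report ON/OFF concordance alongside it, and go ahead and book.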